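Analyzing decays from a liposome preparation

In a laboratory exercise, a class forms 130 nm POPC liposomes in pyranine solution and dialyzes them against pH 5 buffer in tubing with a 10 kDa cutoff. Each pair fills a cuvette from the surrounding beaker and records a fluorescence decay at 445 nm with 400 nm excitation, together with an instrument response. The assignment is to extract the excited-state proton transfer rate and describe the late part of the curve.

The expected rate depends on where the emitting dye resides. Pyranine enclosed in small POPC vesicles encounters a high local lipid concentration and may transfer its proton at only about half the bulk rate. That possibility matters when purified, loaded vesicles supply the signal.

These cuvettes were filled from the beaker. Free pyranine passes through the tubing while liposomes remain behind, so the sample is simply dye in buffer, and the standard aqueous analysis applies.

Begin with a rate of 9 ns⁻¹, convolve the model with the instrument response, and refine the rate against the initial decay. Expect a time constant of roughly 110 ps.

Next, examine the tail, which reflects recombination of the released proton with the excited dye. Correct for the fluorescence lifetime using p(t) ∝ I(t)exp(t/τ), with τ ≈ 5.5 ns, and plot the result on logarithmic axes. The late slope is about −d/2, giving −3/2 for diffusion in three dimensions, although proton scavenging by the buffer can distort it. Report both results as properties of the free dye.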